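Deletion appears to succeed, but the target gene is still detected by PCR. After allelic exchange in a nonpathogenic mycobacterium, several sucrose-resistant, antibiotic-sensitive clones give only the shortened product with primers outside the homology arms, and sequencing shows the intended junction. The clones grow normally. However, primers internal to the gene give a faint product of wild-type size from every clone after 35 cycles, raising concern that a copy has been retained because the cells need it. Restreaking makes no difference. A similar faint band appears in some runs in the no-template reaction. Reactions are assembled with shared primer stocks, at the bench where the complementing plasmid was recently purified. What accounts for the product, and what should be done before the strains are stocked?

The faint product is almost certainly PCR contamination, most likely from the complementing plasmid, and the deletions are probably sound. The band in the no-template reaction shows that target DNA is entering independently of the cells, and its sporadic appearance fits a few molecules amplified over 35 cycles. A retained chromosomal copy should give a band about as strong as wild type, while residual wild-type cells should have been removed by restreaking.

Replace the water, polymerase mix and internal primers, ordering new primers if the master stocks were opened at that bench. Assemble reactions elsewhere with filter tips and pipettes that have not handled the plasmid. Prepare fresh DNA from single colonies too, since the existing templates may be contaminated. Clean the original bench with freshly diluted 10% bleach followed by water, as ethanol does not destroy DNA.

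Repeat the PCR for 25 to 30 cycles using equal amounts of mutant and wild-type DNA, several no-template reactions and an unrelated chromosomal target to show that each template amplifies. Add the wild-type DNA last. A strong wild-type band with blank mutants and controls settles the matter. If the source needs identifying, test the old reagents with one vector primer and one gene primer.

Should a band persist in the clones while the controls stay clean, compare it with a single-copy gene by qPCR. A ratio far below one indicates trace DNA or a minority population, whereas a ratio near one warrants genome sequencing or a Southern blot to locate a second copy.

Once the clean test is negative, freeze two or three independent clones in 15 to 25% glycerol at −80 °C, using the cultures that were tested. There is no need to rebuild the strains, and provisional stocks can be frozen now to avoid further passaging.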